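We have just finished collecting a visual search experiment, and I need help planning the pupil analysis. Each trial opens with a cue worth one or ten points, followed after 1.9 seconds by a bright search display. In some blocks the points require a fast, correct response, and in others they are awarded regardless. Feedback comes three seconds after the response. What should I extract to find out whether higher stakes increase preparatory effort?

Extract the slope of the pupil trace around display onset. It is tempting to take late diameter minus a pre-cue value, but last-moment preparation has produced very little extra diameter by then. You could wrongly conclude that stakes do nothing.

Set the left edge where the grand average starts its closing ascent, roughly 700 ms before the display, without looking at condition differences. The right edge would ordinarily be 300 ms after onset, but your bright display calls for 200 ms to avoid the light reflex.

Make four cleaned averages per person, one for each combination of stakes and block type. In each, divide the covariance of time and diameter by the variance of time. Enter these slopes into a two-by-two repeated-measures analysis.

Effort predicts steeper slopes for ten points, chiefly when points must be earned. Faster searches with steeper slopes, and size differences that fade before feedback, would strengthen that reading without eliminating arousal. As the window is not well established, check linearity and nearby edges, and keep diameter as a supporting measure.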